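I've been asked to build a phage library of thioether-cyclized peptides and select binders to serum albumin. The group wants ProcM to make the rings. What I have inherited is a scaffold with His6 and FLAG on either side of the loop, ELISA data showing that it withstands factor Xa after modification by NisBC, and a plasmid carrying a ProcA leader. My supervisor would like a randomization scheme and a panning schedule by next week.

The natural first move is to attach the new leader and randomize the loop. But my ELISA data only show that NisBC accepts this scaffold. The tags belong to the substrate, and ProcM may fail with acidic, densely charged FLAG next to the ring. Every library member would inherit that tag, so I could end up panning linear peptides.

I'll therefore build an HA/His6 scaffold first, since HA is closer to neutral. The evidence for it is slim, so the FLAG scaffold gets tested beside it. I'll capture by one tag, detect the other, and express the signal after factor Xa as a percentage of a mock digest. Omitting ProcM and replacing each ring residue with alanine will define background.

Next I'll repeat that measurement on phage, with the precursor joined through a linker to the C-terminus of pIII. That end stays in the cytoplasm with the enzyme before assembly, whereas a Sec-exported N-terminal fusion is likely to appear without a ring. I'll order randomized oligos once the displayed scaffold clearly beats background.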